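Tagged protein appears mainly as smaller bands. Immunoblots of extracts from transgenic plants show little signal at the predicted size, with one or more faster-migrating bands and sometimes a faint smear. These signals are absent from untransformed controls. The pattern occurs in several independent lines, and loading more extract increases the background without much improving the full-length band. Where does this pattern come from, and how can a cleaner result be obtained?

The likeliest source is proteolysis of the tagged protein, often during extraction. Absence from controls shows that the bands come from the transgene, and their recurrence in independent lines argues against rearranged insertions.

The quickest test is to split one batch of frozen powder. Add hot 2x SDS sample buffer directly to half, using about 200 µl per 100 mg, and heat at 95 °C for five minutes. Extract the rest as usual, leaving an aliquot at room temperature for 30 minutes, and run all three together. For multipass membrane proteins, use 37 to 50 °C instead of boiling to avoid aggregation.

1. If direct denaturation restores the full-length band, breakdown occurs in the extract. Use that method for routine blots, with young tissue that never thaws without buffer. For native work, keep everything cold, work quickly and add fresh plant protease inhibitor cocktail, 1 mM PMSF and, if compatible, 5 mM EDTA. For stubborn tissue, precipitate the powder in cold 10% TCA in acetone.

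2. If fragments persist, the protein is probably degraded in the plant. Treat seedlings with 50 µM MG132 for four to six hours alongside a DMSO control. A stronger full-length band implicates the proteasome, and the same pretreatment will improve your blots. For a regulatory protein, also try tissue where the native gene is most active, as it may be more stable there. With GFP fusions, a band near 27 kDa is usually the resistant tag, often left after vacuolar turnover.

3. If sharp bands resist both treatments, consider normal processing or a truncated product. Check for signal or transit peptides, verify the construct and use RT-PCR to look for unintended splicing. Every visible fragment carries the tag, so its size roughly locates the break.

If the result remains poor, change the linker or move the tag to the other end, testing transiently in Nicotiana benthamiana first. Keep loading around 20 to 30 µg, and interpret any fluorescence cautiously, since free GFP also appears in the cytoplasm and nucleus.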